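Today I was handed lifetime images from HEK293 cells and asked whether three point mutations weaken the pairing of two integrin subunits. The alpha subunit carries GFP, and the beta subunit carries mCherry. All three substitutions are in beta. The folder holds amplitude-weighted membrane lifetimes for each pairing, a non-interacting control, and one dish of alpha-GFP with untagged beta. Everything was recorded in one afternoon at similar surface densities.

Is one reference dish enough? It wouldn't be if the GFP-tagged protein varied, since even a distant substitution can come with a baseline shift as large as the FRET effect. Each donor variant would then need its own reference. But these mutations are all on the acceptor side. Every dish contains the same alpha-GFP, and I already have its unquenched lifetime. I'll use that as τD throughout, take τDA from each pairing, calculate E = 1 − τDA/τD, and compare the mutants with wild type and the non-interacting control.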